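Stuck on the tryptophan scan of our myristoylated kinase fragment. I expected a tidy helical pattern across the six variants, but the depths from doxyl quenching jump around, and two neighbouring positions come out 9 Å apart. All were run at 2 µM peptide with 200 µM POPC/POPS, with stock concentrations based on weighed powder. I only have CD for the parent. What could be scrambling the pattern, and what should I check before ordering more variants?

My best bet is that the variants bind to different extents, so free peptide distorts the apparent depths. Check these in order:

1. Titrate each variant with lipid, following blank-corrected emission, then repeat the quenching at saturation. Replacing a basic or hydrophobic residue can make 200 µM insufficient.
2. Measure stocks by A280, since powder includes water and counterions. Concentration cancels in quenching ratios but affects surface crowding and CD.
3. Run CD with vesicles, since tryptophan may alter the helix.
4. Compare emission maxima and acrylamide quenching. Deeper positions should be bluer and better protected. If any variant is quenched by 16-doxyl but not 5-doxyl, don't calculate a depth for it, since the deep label may be bending up to a surface tryptophan.

Start with the discordant pair. Neighbours point 100° apart and tryptophan is long, so much of that 9 Å could be real. If the scatter survives, report relative burial, since the bound fragment may not be one helix.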